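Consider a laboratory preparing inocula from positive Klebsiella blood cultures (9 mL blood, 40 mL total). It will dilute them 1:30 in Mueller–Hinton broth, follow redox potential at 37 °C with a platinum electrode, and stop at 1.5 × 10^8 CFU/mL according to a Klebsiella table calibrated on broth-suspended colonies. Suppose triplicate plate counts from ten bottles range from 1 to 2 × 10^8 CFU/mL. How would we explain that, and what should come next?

As Klebsiella grows, it consumes oxygen and releases reduced metabolites, lowering the potential at the platinum electrode. Under consistent conditions, that change tracks the growing population, so a calibration table can translate it into a cell density.

We might wonder whether a table built from colonies applies to a sample containing blood, since haemoglobin binds oxygen and is redox active, and proteins can coat platinum. Blood makes up 9 of the bottle's 40 mL, or 22.5%, and the 1:30 dilution reduces this to 0.75%. The bottle's medium is diluted too, so the bacteria grow in almost the same broth used for calibration. More decisively, plate counts are independent of the electrode. If carryover shifted the stopping point enough to matter, we would see counts consistently high, consistently low or widely scattered. Instead, all ten bottles fall between about two thirds and four thirds of the target, a spread that pipetting, plating and small growth differences can readily explain.

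The range also suits the purpose. A 0.5 McFarland suspension, the usual starting point for susceptibility testing, is taken to contain roughly 1 to 2 × 10^8 CFU/mL. An overall 1:300 dilution of our inocula would give about 3 to 7 × 10^5 CFU/mL, appropriate for broth microdilution. We should use them promptly, within about 15 minutes, because the cells are still dividing.

We therefore explain the counts by the calibration carrying over successfully to diluted Klebsiella blood cultures, and we can keep the table as it is. Next, we should run susceptibility tests from these inocula alongside standard inocula from overnight colonies of the same bottles, including resistant isolates and the usual purity plates, and compare MICs, susceptibility categories and time saved.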